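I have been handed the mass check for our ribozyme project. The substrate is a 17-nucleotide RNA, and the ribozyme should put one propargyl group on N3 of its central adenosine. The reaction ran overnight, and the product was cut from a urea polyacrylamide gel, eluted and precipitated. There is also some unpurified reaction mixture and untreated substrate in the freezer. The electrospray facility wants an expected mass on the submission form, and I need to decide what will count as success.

My first instinct is to add 38.02 Da for propargyl, but this sample has been through a denaturing gel, and that changes the answer. Alkylation at N3 makes C2 electrophilic, so water attacks and opens the six-membered ring, adding 18.01 Da. I cannot stop there either, because the resulting formamide loses its formyl group and leaves a stable aminoimidazole.

That gives me three shifts from the substrate: +38.02 Da intact, +56.03 Da hydrated and +28.03 Da deformylated. For propargyl, conversion appears essentially complete after gel purification, so I will write substrate plus 28.03 Da on the form. Had this been methyl or allyl, I would allow for a mixture of all three states.

I will submit the untreated substrate and the crude mixture too. Crude product should read +38 Da directly after the reaction, so a fresh aliquot is safer than the stored one. A 10 Da drop on purification would support ring opening with deformylation, and I should not read it as dimethylation, formylation or a damaged alkyne.

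Next I will run a small copper-catalysed click reaction with biotin azide and look for a gel shift, since the +28 Da product should still react.

If doubt remains, I will digest the RNA to nucleosides for positive-mode LC-MS and extract m/z 296.13 for the deformylated product, 324.13 for the formamide and 306.12 for the intact adduct. I cannot trust the 260 nm trace, because the product appears to absorb weakly and can co-elute with guanosine. A smaller adenosine peak might be all I see. If 306.12 persists, I will compare its retention time with standards of the stable N1, N6 and 2′-O isomers.

The pathway is inferred from short RNAs, and neither its rate nor the purification step responsible is established. If we change the workup, I will search for all three forms again.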